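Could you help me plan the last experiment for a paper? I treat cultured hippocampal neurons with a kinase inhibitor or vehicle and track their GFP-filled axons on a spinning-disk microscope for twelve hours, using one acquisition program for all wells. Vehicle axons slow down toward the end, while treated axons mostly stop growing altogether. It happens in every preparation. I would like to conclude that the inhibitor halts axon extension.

First, leave matched GFP-expressing inhibitor and vehicle cultures in the incubator, unfilmed, for those twelve hours. The drug may lower neurons' tolerance of imaging, so one acquisition program could stall treated axons selectively in every preparation. Your slowing vehicle axons make this more pressing.

Fix these cultures together with a filmed pair and measure axon lengths. Calculate vehicle minus inhibitor for each pair, with confidence intervals across preparations. Claim whatever shortfall survives without filming. If that interval excludes any meaningful shortfall, describe the stalling as dependent on imaging and reduce your exposure.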